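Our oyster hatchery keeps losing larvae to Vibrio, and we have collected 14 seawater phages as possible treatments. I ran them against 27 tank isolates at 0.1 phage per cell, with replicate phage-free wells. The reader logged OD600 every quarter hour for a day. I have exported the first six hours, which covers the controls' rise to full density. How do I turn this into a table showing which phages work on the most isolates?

Export the rest of the run and score every pair over the same 0–24 hours. A phage that begins lysing after the controls reach full density looks inert in your current file, even if it attacks most of your isolates.

Divide the area under each infected curve by the mean area for that isolate without phage. Enter a hit wherever the ratio is below 0.8, making sure your phage-free replicates vary by less than that margin. Rank by number of hits. Beside each hit, give the earliest time the accumulated area ratio fell below 0.8, so that you can see speed without confusing it with breadth.

Next, score your six-hour file too and plot the pairs that disagree. This will show whether you have late lysers, which is worth checking because the evidence for them comes from jumbo phages of another host. Should treated wells still be losing ground to controls at hour 24, test a longer incubation.

Shortlist phages with complementary coverage, however slow, then sequence to exclude temperate ones and confirm by plating purified dilutions.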